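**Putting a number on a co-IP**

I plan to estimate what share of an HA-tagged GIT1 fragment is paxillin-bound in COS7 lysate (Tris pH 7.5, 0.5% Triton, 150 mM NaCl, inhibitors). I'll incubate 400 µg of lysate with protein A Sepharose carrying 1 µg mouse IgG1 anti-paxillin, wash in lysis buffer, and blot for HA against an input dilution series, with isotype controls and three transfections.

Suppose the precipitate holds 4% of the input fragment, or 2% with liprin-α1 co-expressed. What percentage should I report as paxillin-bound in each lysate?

The input dilution series establishes how much fragment ended up on the beads. That amount is the fraction originally bound, multiplied by the fraction of paxillin complexes captured, multiplied by the fraction surviving the washes. The input undergoes neither capture nor washing, so neither loss cancels. The isotype control addresses only background.

Capture could be far from complete. One microgram of IgG provides roughly 13 pmol of sites, probably more than the endogenous paxillin present, but nominal excess does not guarantee depletion. Mouse IgG1 binds protein A weakly at pH 7.5 and physiological salt, so antibody and its cargo can be lost. The fragment can also dissociate from paxillin during washing, since GIT1 binding to paxillin LD motifs is of modest affinity. For illustration, 20% capture and 50% survival would turn 40% bound into 4% recovered. Severalfold underestimation is entirely plausible.

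These losses cancel between the two lysates only if they are equal. Antibody retention probably is, but liprin-α1 could change complex stability or epitope access, and co-transfection could change fragment expression. If the fragment is in excess over endogenous paxillin, doubling its expression would halve the percentage recovered with no change in the amount bound.

Neither lysate can therefore be assigned a paxillin-bound percentage from these data. The report should say that 4% and 2% of input fragment co-precipitated, which after background subtraction are lower bounds. The twofold difference suggests reduced association if paxillin recovery and fragment expression match. A better estimate requires protein G, blotting paxillin in the input, unbound fraction and precipitate, and dividing fragment recovery by paxillin recovery for each lysate. That still misses dissociation during washes, which is best addressed by measuring HA loss from the supernatant after near-complete paxillin depletion.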